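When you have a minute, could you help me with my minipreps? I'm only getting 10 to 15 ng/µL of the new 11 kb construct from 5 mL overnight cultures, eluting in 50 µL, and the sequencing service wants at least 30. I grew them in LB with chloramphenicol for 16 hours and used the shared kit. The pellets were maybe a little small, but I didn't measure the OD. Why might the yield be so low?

My best bet is a low-copy backbone. Many chloramphenicol vectors have a p15A origin, and your 500 to 750 ng total is unsurprising for a low-copy plasmid, so check the map first.

For the next prep, grow 10 to 15 mL in a well-aerated flask, double the resuspension, lysis and neutralisation volumes, and load all the cleared lysate onto one column. Elute in 30 µL of buffer warmed to 60 °C, which helps with larger plasmids, letting it stand for five minutes and then passing the eluate through again. That should get you over 30 ng/µL.

If the origin is high-copy, the small pellets could mean that the insert is burdening the cells. Start from a fresh colony and grow at 30 °C for 20 to 24 hours. The other suspect is the shared kit, so check that ethanol was added to the wash and that the lysis buffer hasn't precipitated. Prepping the empty backbone and a pUC plasmid alongside will separate these: poor pUC yield points to the kit, while a good backbone yield points to your insert.

You may not need to regrow at all if you have two preps of the same clone. Pool them, concentrate into 15 to 20 µL with beads or a clean-up column, and check by Qubit, since NanoDrop often overestimates dilute preps.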